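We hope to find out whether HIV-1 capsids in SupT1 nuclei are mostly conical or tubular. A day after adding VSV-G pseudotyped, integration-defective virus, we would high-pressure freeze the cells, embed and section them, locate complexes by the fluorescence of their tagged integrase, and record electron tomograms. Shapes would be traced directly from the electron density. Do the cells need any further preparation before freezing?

No, your preparation fits the question. SupT1 cells need PF74 plus methanol when nuclear capsid protein is to be detected with antibodies, which otherwise struggle to reach it. You are finding complexes through their own fluorescent tag and reading shape from electron density, so antibody access plays no part. PF74 could also open the very capsids you want to classify, and methanol extraction would damage the ultrastructure. Freeze the cells untreated, record tomograms at the nuclear integrase signals, and score cones and tubes as planned.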